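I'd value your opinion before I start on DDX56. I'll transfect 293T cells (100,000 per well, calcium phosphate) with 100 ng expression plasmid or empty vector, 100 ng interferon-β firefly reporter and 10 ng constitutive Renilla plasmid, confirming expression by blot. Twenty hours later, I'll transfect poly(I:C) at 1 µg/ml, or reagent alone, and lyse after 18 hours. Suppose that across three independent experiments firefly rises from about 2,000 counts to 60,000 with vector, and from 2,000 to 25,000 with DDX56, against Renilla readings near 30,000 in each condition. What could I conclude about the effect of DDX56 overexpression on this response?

I get 30-fold induction with vector and 12.5-fold with DDX56, so I'm asking whether anything besides reduced signalling could open that gap.

Toxicity comes to mind first. Calcium phosphate stresses cells, the second transfection reagent perturbs membranes, and cytoplasmic poly(I:C) can halt translation and trigger apoptosis. Extra helicase might tip such cells over, and medium changes could then wash away loosely attached 293T cells. But explaining this result would take a loss of roughly 60% of the cells or their output, which should pull Renilla down too. It stays near 30,000 everywhere, and it reports on essentially the same transfected cells that carry DDX56. Basal firefly is also unchanged, so general toxicity, unequal plasmid delivery and direct interference with luciferase all fit poorly.

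Next I wonder whether leftover precipitate or the DNA load could alter poly(I:C) delivery. Both arms receive the same DNA mass and handling, though, and the reagent-only wells cover the carrier's own effects. I see no reason for a consistent difference of more than twofold there.

With expression confirmed, I'd conclude that DDX56 overexpression inhibits poly(I:C)-induced activation of the interferon-β promoter in 293T cells by about 58%, or 2.4-fold, without changing basal activity. The stimulated firefly-to-Renilla ratio falls from 2.0 to about 0.83. That leaves open which step is inhibited, from RNA sensing onwards, and whether endogenous DDX56 does the same, but I'd run the experiment as planned.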